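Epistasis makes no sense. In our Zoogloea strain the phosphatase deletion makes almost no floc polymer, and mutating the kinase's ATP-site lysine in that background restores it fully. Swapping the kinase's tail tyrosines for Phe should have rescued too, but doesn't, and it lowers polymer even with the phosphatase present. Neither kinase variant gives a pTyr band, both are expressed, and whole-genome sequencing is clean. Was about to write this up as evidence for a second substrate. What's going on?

Most likely the Phe tail is behaving like a phosphorylated one, so I'd hold off on the second substrate. Your lysine mutant has unphosphorylated tyrosines, whereas the Phe mutant has lost their hydroxyls, which can help the tail dock into the neighboring subunit and assemble the kinase. Phosphorylation can break the same contact, so both could lower polymer despite looking opposite on a pTyr blot. The clue is that Phe lowers polymer even with the phosphatase present. Your data fit a model in which unphosphorylated tail tyrosines support production and excess phosphorylation blocks it, though the assembly mechanism needs testing in your strain.

The deciding experiment is to combine the lysine and Phe mutations in one protein, in the phosphatase deletion. Compare it with both single variants in three independent cultures, measuring floc-bound and released polymer and checking kinase levels in the membrane fraction.

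If polymer stays low, the tail defect is independent of kinase activity, and the failed rescue is no evidence for another substrate. Follow up with crosslinking or blue native PAGE to compare assembly, or SEC-MALS of the purified kinase domains alongside phosphorylated and phosphatase-treated wild type. Restore tyrosines individually to find which matter.

If polymer returns, the Phe protein is inhibiting through its ATP site. That could mean a second substrate, or ATP binding or turnover holding the complex in an unproductive state. I'd then compare pTyr-enriched phosphoproteomes of the Phe and double mutants, since blots can miss substrates. Look first at the cluster's sugar dehydrogenases and glycosyltransferases, and mutate any candidate site before making the claim.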